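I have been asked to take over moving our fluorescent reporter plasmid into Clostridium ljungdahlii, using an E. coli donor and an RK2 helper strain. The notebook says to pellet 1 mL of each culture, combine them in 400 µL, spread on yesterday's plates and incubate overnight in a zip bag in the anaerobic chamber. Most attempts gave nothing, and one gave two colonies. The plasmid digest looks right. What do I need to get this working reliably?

Water is the first thing to fix. RK2 transfer works poorly in wet matings, probably because the cells are not held together, and this routine keeps them wet all night. A few minutes with the lid off is unlikely to help enough. I also need far more cells, since only a couple of recipients per million become transconjugants.

I will leave rich, antibiotic-free 1.5% agar plates unsealed and inverted at 37 °C for two days, then make them anaerobic. Each mating gets 40 mL of recipient at OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper at 0.2–0.5. I will wash the E. coli in anaerobic medium and combine all the pellets in as near 100 µL as possible. After spreading, the mixture must dry completely during 12–20 anaerobic hours at 37 °C, so the bag goes.

Then I will scrape into 2–3 mL of medium, embed in selective 1.5% low-melting agarose at about 37 °C and wait three to seven days. The evidence for drying is narrow, so I will also split one mixture between fresh and dried plates to measure the benefit here.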